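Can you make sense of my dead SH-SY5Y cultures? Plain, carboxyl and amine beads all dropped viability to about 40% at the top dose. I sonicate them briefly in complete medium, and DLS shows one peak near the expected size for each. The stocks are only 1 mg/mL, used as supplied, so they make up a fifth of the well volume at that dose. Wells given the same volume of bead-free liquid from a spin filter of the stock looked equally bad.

The liquid the beads come in is almost certainly responsible, since the bead-free filtrate reproduces the effect and surface chemistry makes no difference. There are two likely contributors:

- Preservative or surfactant is my first bet. Stocks often contain sodium azide or detergent, and even 0.05% azide becomes about 1.5 mM in your wells. Check the datasheet, and ask the supplier about unlisted additives.
- Dilution may add to it. If the stock is in water, a fifth of the volume lowers osmolality, nutrients and serum by 20%.

To separate them, compare untreated cells with 20% sterile water, 20% PBS and 20% filtrate. If only filtrate kills, it's an additive. If water does too but PBS doesn't, it's osmotic. Prerinse the spin filter, as membranes can carry glycerol or preservative.

For the next run, wash the beads into sterile water with three or four tenfold exchanges on a 100 kDa filter, without spinning them dry. Dialyse instead if they stick or clump. Aim for 10 mg/mL, or buy a concentrated, additive-free stock, so the top dose is only 2% of the well, and match that volume across all wells. Recheck concentration and DLS afterwards, because removing surfactant can destabilise them.

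Include the final filtrate as a control. Once that matches untreated cells, you can attribute any remaining toxicity to the beads.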